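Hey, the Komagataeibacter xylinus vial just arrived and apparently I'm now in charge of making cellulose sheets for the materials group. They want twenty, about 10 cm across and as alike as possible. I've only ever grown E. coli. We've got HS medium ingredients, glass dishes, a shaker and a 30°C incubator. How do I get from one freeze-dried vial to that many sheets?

Grow one starter and split it among identical dishes, allowing about a month. Rehydrate the vial in HS at pH 6, inoculate broth and agar, and give them up to a week at 30°C. Skip the shaker, which favors mutants that make no cellulose.

Freeze glycerol stocks from a culture that forms a pellicle, and expand it to 300 mL for another week. Squeeze and swirl that pellicle aseptically to release the cells, then add the liquid to 2.7 L of HS.

Pour 100 mL into each of 25 sterile, deep, 10 cm dishes, mixing as you go. Cover loosely and leave them level and untouched for 10 to 14 days.

Harvest together, wash in 0.1 M sodium hydroxide at 80°C for an hour, and rinse until neutral. Keep the best twenty refrigerated in water, since drying changes them permanently.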